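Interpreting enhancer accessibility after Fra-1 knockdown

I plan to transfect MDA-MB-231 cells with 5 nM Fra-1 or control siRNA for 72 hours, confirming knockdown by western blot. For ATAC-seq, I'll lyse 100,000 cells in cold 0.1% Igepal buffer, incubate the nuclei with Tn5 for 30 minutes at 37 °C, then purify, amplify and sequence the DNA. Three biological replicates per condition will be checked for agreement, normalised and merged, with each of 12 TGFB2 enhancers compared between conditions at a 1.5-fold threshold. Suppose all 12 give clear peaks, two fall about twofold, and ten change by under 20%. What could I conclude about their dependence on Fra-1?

Let's follow one enhancer through the experiment. Over 72 hours its supply of Fra-1 dwindles, but residual Fra-1, Fra-2, Jun dimers or neighbouring factors may keep nucleosomes away. It could therefore stay open while losing coactivators and doing less for TGFB2. That is quite plausible, so we should keep our claim to accessibility after partial depletion.

Next the cell is lysed in the cold, ATP washes away and remodelling largely stops. During 30 minutes at 37 °C, some transcription factors leave our enhancer, but its nucleosomes mostly stay put, so Tn5 meets roughly the state we wanted to measure. Could Tn5's preferences distort the comparison? It favours certain sequences, and PCR adds GC bias, but we are comparing the same sequence between conditions, so these effects largely cancel. A difference in digestion would have to halve two peaks reproducibly while sparing ten nearby, or almost exactly offset real losses at those ten. With matched cell numbers, clear peaks and agreeing replicates, neither is likely.

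We can conclude that two enhancers depend partly on Fra-1 for their accessibility, directly or indirectly, while the other ten show no substantial change at this depth and duration of knockdown. That reading stands, although it doesn't establish that the ten function independently of Fra-1, or that the two drive TGFB2 expression. Those further claims would need activity measurements, such as H3K27ac or enhancer RNA, and perturbation of the enhancers themselves.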